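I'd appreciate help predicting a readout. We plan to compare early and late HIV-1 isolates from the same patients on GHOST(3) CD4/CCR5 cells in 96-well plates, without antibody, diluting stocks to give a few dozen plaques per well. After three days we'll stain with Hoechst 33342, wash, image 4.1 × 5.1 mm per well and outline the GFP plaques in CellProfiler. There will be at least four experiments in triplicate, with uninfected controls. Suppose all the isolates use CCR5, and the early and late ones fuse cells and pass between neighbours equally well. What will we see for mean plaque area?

Your GFP plaques mark cells in which Tat has switched on the reporter, so their area reflects how many cells each infection recruits by fusion or local spread over three days. All your isolates can use the coreceptor provided, and you are supposing that both routes of growth are equal.

The main thing I'd consider is whether differences in dose could enlarge one group's plaques through merging. A few dozen plaques in a well of about 32 mm² is around one per mm², or 20 to 25 in your image. Taking a rough diameter of 0.1 to 0.2 mm, about 3 to 13% would touch a neighbour, inflating mean area by roughly 2 to 7%. Only the difference in that inflation between groups matters, and diluting to similar counts makes it smaller still. A substantial artefact would need much larger plaques together with consistently higher counts in one group.

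Differences in Tat activity could also change brightness and shift the outlines. However, induced GFP is generally well above background, so with common segmentation settings this should mostly affect a few newly infected cells at the edges. Nothing here suggests a large, consistent difference between early and late isolates in that respect.

You should see about the same mean plaque area for early and late isolates, with within-patient late-to-early ratios scattered around one. Individual plaques will vary considerably, and the uninfected wells should show faint background with essentially no plaques.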